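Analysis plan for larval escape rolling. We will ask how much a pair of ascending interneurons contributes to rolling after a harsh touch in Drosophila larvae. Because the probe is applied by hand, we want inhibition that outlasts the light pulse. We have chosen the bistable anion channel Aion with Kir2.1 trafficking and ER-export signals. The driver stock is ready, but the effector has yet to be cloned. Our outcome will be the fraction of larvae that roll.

We will build the effector at 5xUAS, since the customary 20xUAS can impair behavior before activation and make us underestimate the neurons' contribution. That guidance rests on one neuron type, so our first analysis will compare unlit, retinal-fed experimental larvae with driver-only and effector-only controls.

If they differ, we will exclude stray light, apply 595 nm closing light and retest. A persistent deficit will require lower expression, even if light has a significant effect.

Only then will we compare rolling before opening with 460 nm light, after opening and after closing, requiring both inhibition and recovery.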